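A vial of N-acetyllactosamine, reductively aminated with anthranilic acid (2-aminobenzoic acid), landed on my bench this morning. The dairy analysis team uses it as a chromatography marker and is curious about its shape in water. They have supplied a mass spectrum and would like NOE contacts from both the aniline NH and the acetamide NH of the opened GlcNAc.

Standard exchange estimates would stop me near pH 8, but the aniline probably needs more base, and the amide may well persist above 9. I will favor 9.4, treating it as provisional because it derives from one hyaluronan conjugate. At my NOESY temperature, I will run proton spectra from pH 6 to about 10, crowding the points above 8.5, and pick the best condition for whichever NH is weaker. I will extend the structure to neutral water only if its proton and carbon shifts barely differ from those at pH 6.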